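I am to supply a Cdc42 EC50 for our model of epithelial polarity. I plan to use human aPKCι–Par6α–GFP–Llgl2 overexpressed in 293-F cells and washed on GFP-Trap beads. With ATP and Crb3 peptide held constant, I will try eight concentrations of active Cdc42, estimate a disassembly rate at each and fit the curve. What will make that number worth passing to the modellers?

My curve needs a low floor. ATP alone dislodges most aPKC–Par6 from washed beads within minutes, leaving Cdc42 little to add and the EC50 poorly constrained. I'll preload with 10 µM ADP in 10 mM MgCl2 at 16 °C, then add regulators and 100 µM ATP, so that efficient release requires both. The modellers will get an apparent EC50 for dissociation, since I won't be measuring nucleotide exchange. Once I've confirmed that preloaded complex mostly survives ATP alone and comes off with regulators, I'll run all eight doses that way.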